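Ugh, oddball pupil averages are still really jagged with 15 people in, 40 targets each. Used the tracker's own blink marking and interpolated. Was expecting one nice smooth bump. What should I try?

My best bet is that blink edges are surviving the interpolation. Trackers tend to mark only the period when the pupil is lost, but the lid distorts it before and after, so you end up interpolating between bad values. With 600 trials, the average should already be fairly smooth.

Plot about 20 single trials with the cleaned trace over the raw one. If there are dips or spikes beside the gaps, extend each gap by about 100 ms before and 150 to 200 ms after, merge gaps less than 100 ms apart, and interpolate linearly again on the continuous recording.

Spikes away from marked blinks point to partial blinks or brief dropouts. Set any remaining zeros to missing, then remove samples whose speed of change is extreme, starting at the median plus about 10 median absolute deviations and adjusting by eye. If what remains is fine fuzz everywhere, that is measurement noise, and a zero-phase 4 Hz low-pass filter will handle it. Filter only after cleaning, or the spikes become convincing little bumps.

If single trials look clean but the mean doesn't, check the averaging. Put every epoch on the same time grid, subtract its 200 ms prestimulus baseline, and plot the number of trials contributing at each time point, since a changing count creates steps. Drop trials with more than about 25% interpolated data, then average within each person. Overlay those 15 averages too, as one or two bad recordings may explain most of it.

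You should get a broad bump peaking around 1 to 1.5 seconds after the target. If it is still rough, use 50 to 100 ms bins and each person's median across trials. You can also compare targets with standards on mean dilation from 0.5 to 2 seconds, which doesn't need a smooth curve. Settle the cleaning rules before testing that difference, and apply them equally to both.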